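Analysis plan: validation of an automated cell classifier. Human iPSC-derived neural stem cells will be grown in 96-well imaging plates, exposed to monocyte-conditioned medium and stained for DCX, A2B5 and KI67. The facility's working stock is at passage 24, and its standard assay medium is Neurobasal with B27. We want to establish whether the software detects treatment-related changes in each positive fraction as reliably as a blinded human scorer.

Sensitivity can be assessed only on plates that contain a real change, and the facility's defaults may not supply one. In at least one human embryonic stem cell-derived neural line, serum-free monocyte-conditioned medium raises DCX and A2B5 in KnockOut DMEM/F-12 with B27 and leaves them flat in Neurobasal with B27. KI67 falls in both. The A2B5 rise is also absent at passages 20–30, although DCX still responds. Whether our iPSC-derived cells behave similarly will be checked first.

A qualification plate will carry cells below passage 10 in both bases, each with 2% B27. Wells will receive 25% serum-free conditioned medium, 25% identically incubated cell-free medium or a known differentiation inducer, with an 80% medium change on day 4. On day 8, the scorer will record total and positive cells, because losing negative cells can also increase a fraction.

Treatment effects will be calculated within each base. Where manual counts are flat, agreement will count only as evidence against false alarms. We will validate sensitivity for each marker on low-passage cells in a base where manual counting shows a change.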